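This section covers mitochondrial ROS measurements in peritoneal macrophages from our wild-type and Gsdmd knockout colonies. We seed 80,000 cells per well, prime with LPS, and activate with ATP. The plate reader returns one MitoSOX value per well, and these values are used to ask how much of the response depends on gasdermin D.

Simply staining and comparing wells undercounts wild-type ROS, because those cells lyse while knockouts remain.

1. Set up both genotypes with and without ATP, each with and without 5 mM glycine. Glycine stops rupture yet preserves the pore activity being studied.
2. Begin glycine an hour before ATP and supplement every later solution, so protection is never washed away.
3. Assay supernatant LDH before staining, using 100 × (sample − unstimulated)/(fully lysed − unstimulated). Accept the plate only if glycine roughly equalizes the genotypes. This matters most, as supporting evidence is sparse and comes from another trigger. Reduce ATP exposure if it fails.
4. Stain with 2 µM MitoSOX for 30 minutes at 37°C, wash gently to retain cells, and read at 510/580 nm.
5. Inspect cell numbers and dye location, since detachment and nuclear staining can still distort readings.
6. Subtract blanks, normalize to matched unstimulated wells, and test the genotype-by-glycine interaction across independent preparations. A wild-type increase revealed by protection points to gasdermin-dependent ROS previously obscured by lysis.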